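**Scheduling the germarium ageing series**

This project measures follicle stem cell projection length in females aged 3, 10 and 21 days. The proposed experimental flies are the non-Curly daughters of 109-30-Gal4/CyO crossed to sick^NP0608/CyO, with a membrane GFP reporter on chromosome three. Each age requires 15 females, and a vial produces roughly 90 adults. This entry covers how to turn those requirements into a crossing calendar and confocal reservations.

Establish that the genotype can live before assigning any dates. Simple ratios suggest that three vials would supply all 45 females, but the proposed cross should supply approximately none.

1. **Identify the driver's host gene.** The 109-30-Gal4 element is inserted in *sickie* (*sick*) and fails to complement the lethal sick^NP0608. It therefore counts as a *sick* mutant chromosome, and the non-Curly class drops from one third to about zero. For an unmapped substitute driver, perform splinkerette PCR by BstYI digestion, adaptor ligation, two nested amplifications and sequencing of the flanking DNA.

2. **Confirm any new assignment.** Test against a lethal allele and compare expression with an independent Gal4 insertion in that gene, because position alone does not prove disruption. Both checks already support the assignment of 109-30-Gal4.

3. **Change the experimental genotype.** Drive *sick* RNAi with 109-30-Gal4, restricting it with temperature-sensitive Gal80 or marked clones. This addresses the same question in living females, and knockdown is expected to shorten projections. For expression patterns alone, cross each Gal4 line separately to the reporter.

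4. **Put the driver in the controls at every age.** The host gene acts in the cells being measured, so one impaired copy could shift the baseline.

5. **Pilot the chosen cross.** The known lethality concerns one allele and comes without counts or a lethal stage, so other alleles need testing. When both parents carry CyO, a fully viable straight class is missed among n adults with probability (2/3)^n. Its absence gives a 95% upper frequency limit near 3/n.

6. **Reserve the microscope once the class appears.** Allow 2N/(Af) vials for N females, with A adults per vial and usable fraction f. For two CyO parents, f = v/(2 + v), where v is viability relative to curly siblings. Add spare vials for deaths during ageing, and count imaging dates from eclosion.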